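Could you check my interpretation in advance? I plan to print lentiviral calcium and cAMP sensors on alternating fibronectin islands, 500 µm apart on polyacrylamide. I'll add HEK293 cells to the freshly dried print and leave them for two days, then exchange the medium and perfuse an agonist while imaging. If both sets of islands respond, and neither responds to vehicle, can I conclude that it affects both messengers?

Yes, though I can see why one might pause over liquid flowing across a printed pattern. Flow can relocate anything with a weak hold on a surface, so that a signal is assigned to the wrong source. On these arrays, rinsing before seeding or just after attachment can mix constructs between islands, possibly by shifting vector or barely attached cells. One sensor's response could then pass for the other's.

That problem belongs to seeding, however, and your first exchange comes two days later. Established arrays tolerate both medium changes and perfusion. Exchange the medium, record a baseline, and run vehicle and agonist as planned. Responses specific to the agonist in both sets of islands would support an effect on both calcium and cAMP.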